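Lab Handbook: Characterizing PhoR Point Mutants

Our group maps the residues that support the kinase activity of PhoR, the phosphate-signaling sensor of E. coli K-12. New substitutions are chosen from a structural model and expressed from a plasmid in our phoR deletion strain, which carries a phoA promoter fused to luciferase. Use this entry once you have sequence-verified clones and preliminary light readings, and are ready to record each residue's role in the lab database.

Never enter "unimportant" without measuring autophosphorylation. A fraction of normal kinase activity can give full light output, and neither blots nor extra cultures will reveal the loss.

1. Read the reporter in low phosphate beside wild type and empty vector, because starvation favors kinase activity. Blot the dim mutants, since missing protein also lowers output.

2. Purify the cytoplasmic portions, starting with the bright mutants, because hidden defects lie among them. Include wild type and an alanine replacement of the accepting histidine to reveal nonspecific labeling.

3. Find the linear range with a wild-type time course. Slow enzymes can catch up at late times, hiding the defect again.

4. Incubate equal protein amounts with [γ-32P]ATP, sample within that range, and run SDS-PAGE. Quantify label by autoradiography and protein by Coomassie staining to correct for loading. Do this at least three times to estimate uncertainty.

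5. Fit background-subtracted label per protein against time, and calculate relative activity as mutant slope divided by wild-type slope. PhoR has no receiver domain. For kinases that do, change the accepting aspartate to alanine in both reference and variants so that phosphate cannot move onward.

6. Set a cutoff beyond the scatter among wild-type preparations, so that batch differences are not scored as defects. One half is an arbitrary starting value. Leave variants unresolved when their confidence intervals cross it.

7. Check weak variants by size-exclusion chromatography, because aggregation can mimic a catalytic defect. If a bright mutant appears entirely inactive, suspect purification damage or poor assay sensitivity.

8. Record both assays, because the call depends on the pair.

| Light | Autophosphorylation | Entry |
|---|---|---|
| Normal | Reduced | Important, masked in cells |
| Normal | Normal | Unimportant under these conditions |
| Defective, protein present | Reduced or absent | Important |
| Defective | Normal | Unresolved; examine phosphotransfer, phosphatase activity and localization |

If a bright mutant cannot be purified, record that it supports the reporter and that its kinase contribution is unknown.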